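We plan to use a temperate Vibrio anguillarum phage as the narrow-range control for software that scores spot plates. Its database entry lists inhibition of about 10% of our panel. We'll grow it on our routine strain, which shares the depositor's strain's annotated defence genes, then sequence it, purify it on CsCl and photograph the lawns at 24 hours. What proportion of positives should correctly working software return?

Your expected answer belongs to one batch, and you will be testing another with a different background. Conditions before a measurement often leave effects that persist through it. Arabidopsis seedlings, for instance, give weaker, later daily rhythms after extra days waiting in assay wells, although the recording conditions are identical. Why is unknown.

For your phage, the relevant background is the bacterium that last produced it. If your strain yields a broader stock, the software will find real zones that you count as false positives. You might then adjust it until it misses real inhibition.

So don't count on 10%. A change of propagation host can shift the spot-test range severalfold, and even 70% is possible, though so is little change. The same phage sequence, CsCl purification and matching restriction-modification genes don't secure the same range. The suspected cause, DNA methylation, is invisible to ordinary sequencing.

Grow the phage on both the depositor's strain and yours, and spot the stocks side by side at equal titre in triplicate. Score clear, turbid and absent zones by eye, and judge the software against those scores, separately for each stock.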